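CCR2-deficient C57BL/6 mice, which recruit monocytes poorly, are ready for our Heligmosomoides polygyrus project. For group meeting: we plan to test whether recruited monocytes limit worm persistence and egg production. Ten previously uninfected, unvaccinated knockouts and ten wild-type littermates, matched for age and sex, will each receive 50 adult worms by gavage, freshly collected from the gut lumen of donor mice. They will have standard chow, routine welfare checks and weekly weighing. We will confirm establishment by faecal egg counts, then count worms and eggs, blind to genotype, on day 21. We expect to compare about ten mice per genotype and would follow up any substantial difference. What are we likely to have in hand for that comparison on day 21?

Let's see, the first thing that could spoil ten against ten is losing knockouts before day 21. With the usual larval infection I'd take that seriously, because larvae burrow into the intestinal wall and later emerge, and a mouse short of recruited monocytes might contain the damage and accompanying bacteria badly. But you're giving adults collected from the lumen. They live among the villi without repeating that tissue stage, and their eggs must develop outside the host, so the burden won't multiply. That removes the main reason to expect selective losses, and fifty adults is a modest load.

Could you have the mice but no worms? Adults can establish after gavage, though some will be lost, and yours are fresh. Naive C57BL/6 mice are slow to expel this parasite, and these have no vaccination or earlier infection to speed things up. Three weeks is also well within the worms' lifespan, so I'd expect egg-laying adults in the wild types, with room for the knockouts to carry more.

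Now, if monocytes do limit persistence or laying, you'd see more worms or eggs in the knockouts. The likeliest way to get that otherwise is uneven initial take. Matched littermates and ten recipients per group limit that risk, and your establishment egg counts should flag a gross imbalance. CCR2 does affect more than monocytes, but that belongs in the follow-up you already intend. Similar counts would argue against a large effect on transferred adults, while leaving open a role against larvae.

So on day 21 I'd expect about ten evaluable mice per genotype, most or all with countable eggs and worms, at variable burdens below the fifty given. That should be enough to look for a substantial difference, and I'd go ahead as planned.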